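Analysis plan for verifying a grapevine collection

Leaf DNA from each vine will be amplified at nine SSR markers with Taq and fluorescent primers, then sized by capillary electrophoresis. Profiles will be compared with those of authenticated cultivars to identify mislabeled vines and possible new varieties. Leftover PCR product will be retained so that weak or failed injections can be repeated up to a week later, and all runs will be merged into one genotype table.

Retained product will be frozen at −20°C immediately after cycling, once the first injection aliquot has been withdrawn. Refrigeration is inadequate because residual Taq may lengthen adenylated fragments by a further nucleotide. The longer species grows at the expense of the true allele, so a repeat injection could make a known cultivar appear new.

Susceptibility varies with primers and master mix and has not been established for this panel. Reference cultivars will therefore be sized fresh and again after seven days, both frozen and at 4°C. For each marker, conversion will be calculated as H(N+1)/[H(N) + H(N+1)], where H is peak height and N is the fresh adenylated size. An increase restricted to refrigerated product will be taken as evidence of residual activity. For affected markers, enzyme and final extension will be reduced to the minimum that removes N−1, and adenylation-promoting primer tails will be reconsidered.

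Any repeat reading one base above its original will yield to the original, even when the peak is single. Where no usable original exists, unexpected alleles will be reamplified before merging.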